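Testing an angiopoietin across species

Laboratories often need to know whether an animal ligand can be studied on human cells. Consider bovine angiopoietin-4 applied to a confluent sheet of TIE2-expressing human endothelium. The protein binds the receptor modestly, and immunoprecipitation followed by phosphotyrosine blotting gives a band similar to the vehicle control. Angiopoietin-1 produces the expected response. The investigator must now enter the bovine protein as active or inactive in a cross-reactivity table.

Measure the ratio of phosphorylated to total TIE2 within cell-cell junctions before completing the entry. Weak agonists may act on this small compartment alone. Extraction combines it with all other cellular receptor, pulling the apparent response toward baseline even when a strong control is easily seen.

Incubate confluent coverslip cultures for one hour with a dose series beginning at a few hundred ng/mL. Run vehicle, angiopoietin-1 and angiopoietin-2 in parallel, the last serving as a control for recruitment with little activation. Fix, stain for nuclei, total TIE2 and phospho-TIE2 (Tyr992), and acquire all images at the same nonsaturating settings. Delineate several hundred randomly selected junctions per condition, blind to the phospho channel. For each, calculate (phospho − background) / (total − background).

Compare experiment-level averages from three or more independent repeats. Reproducible elevation above vehicle is entered as weak, junction-localized activity. An inactive entry requires negative imaging with working controls. Because experience is limited to a few ligands in TIE2-overexpressing umbilical vein cells, verify the stain by knockdown and specify cells, lot and dose. Sparse cultures are unsuitable for this measurement.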